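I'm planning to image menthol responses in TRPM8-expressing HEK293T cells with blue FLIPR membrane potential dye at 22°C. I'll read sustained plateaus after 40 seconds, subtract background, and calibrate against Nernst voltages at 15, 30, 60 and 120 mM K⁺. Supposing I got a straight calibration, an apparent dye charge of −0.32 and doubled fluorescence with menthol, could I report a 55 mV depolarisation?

The dye's slowness is the familiar objection, but 40 seconds is ample for a time constant of 4–8 seconds. Notice, though, that one axis of your calibration is pure theory. Impose a structure on data and the fitted values inherit its faults, often with no visible misfit. In movement research, models that forbid noise to change during learning match the average curves while probably misjudging where the variability comes from.

You would be imposing a membrane ruled by K⁺. HEK293T cells can depolarise only half as far as that predicts, or less, and the shortfall gets recorded as an insensitive dye. Your 55 mV could be nearer 25.

You could therefore report depolarisation, but not yet its size. Nernst fits above 10 mM can agree with voltage clamp within about 10% when K⁺ dominates, and the charge should then be near −0.7. Just as magnitudes from 1 upwards warn of underestimation, yours, far below 0.6, would warn of overestimation. Measure fluorescence during perforated-patch voltage steps, and convert with that slope.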